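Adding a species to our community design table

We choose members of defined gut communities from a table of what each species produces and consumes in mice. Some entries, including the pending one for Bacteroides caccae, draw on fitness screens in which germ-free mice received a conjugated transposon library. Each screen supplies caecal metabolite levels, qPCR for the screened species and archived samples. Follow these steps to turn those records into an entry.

1. Treat the species assignment as provisional. The E. coli donor can persist on antibiotic plates lacking its required diaminopimelic acid (DAP). The screen's qPCR cannot detect it, so we could choose B. caccae for something E. coli did.
2. Plate the archived, post-outgrowth inoculum in air, both with and without DAP. B. caccae cannot grow there, so colonies point to the donor or another contaminant.
3. Obtain shotgun profiles of caecal DNA even when the plates are empty, because rare survivors may expand in mice. Add germ-free samples and extraction blanks to show background, and a donor spike to demonstrate detection.
4. Check positives by culture and donor-specific markers, since E. coli reads alone establish neither viability nor origin.
5. Enter recipient-only results with their detection limit. Label donor-positive results as mixed, with both loads, and untested results as "carryover not excluded", so that designers know what they can trust.
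6. Replace mixed entries with measurements from mice given pure wild type. A metabolite's failure to track donor load does not rule out a donor contribution.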